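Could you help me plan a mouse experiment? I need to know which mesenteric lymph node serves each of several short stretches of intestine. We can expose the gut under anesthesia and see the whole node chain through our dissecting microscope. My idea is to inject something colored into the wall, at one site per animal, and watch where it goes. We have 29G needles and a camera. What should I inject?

Use black Chinese calligraphy ink, such as AMI, and inject 10 µl just beneath the serosa. It stays local and marks the draining node within seconds. Other black tracers are not equivalent: India ink and graphite sit at the site without visibly draining. Evans blue and Chicago blue at 2% do drain, but spread too widely to link one segment to its node. This ranking is qualitative and covers one brand of each ink, so try your bottle undiluted in the ileum first. Accept it if the deposit remains compact and a lymphatic and node darken within a minute.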